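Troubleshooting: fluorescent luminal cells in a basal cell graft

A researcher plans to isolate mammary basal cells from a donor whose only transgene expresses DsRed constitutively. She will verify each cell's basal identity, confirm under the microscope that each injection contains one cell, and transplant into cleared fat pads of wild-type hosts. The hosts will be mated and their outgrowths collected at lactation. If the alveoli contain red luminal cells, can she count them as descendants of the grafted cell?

Yes. Labeled luminal cells at lactation are ambiguous when the label can switch on in new cells during the experiment. That happens with K14-rtTA/TetO-Cre tracing, where small luminal clones appear in lactating mice that never had doxycycline, despite basal-only labeling in induced virgins. Such experiments need never-induced animals matched for genotype, stage and parity.

Here, the donor carries only a constitutive fluorescent transgene and the hosts carry none. There is no recombinase and no silent reporter for it to activate. A cell expressing DsRed must have inherited the gene from the graft, so the ordinary analysis applies.

1. Keep the identity check and single-cell record for each injection. These establish that the founder was one basal cell.

2. Collect the grafted fat pads on a consistent day of lactation, and locate the red outgrowths in whole mounts.

3. Section the outgrowths and stain for a luminal marker such as K8 and a basal marker such as K14. Set the fluorescence threshold on an ungrafted host gland, as lactating tissue can autofluoresce.

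4. Confirm in confocal sections that the red signal lies within K8-positive cells. Thin basal processes wrap around alveoli and can overlap luminal cells in a projection.

5. Report how many injections produced outgrowths and how many outgrowths contained both lineages, keeping track of the host for each.

6. Describe the result as the potential of a basal cell after transplantation, which is what this assay measures, as distinct from its fate in an undisturbed gland.

Go ahead with the transplants as designed, and score the red luminal cells as descendants of the grafted basal cell.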